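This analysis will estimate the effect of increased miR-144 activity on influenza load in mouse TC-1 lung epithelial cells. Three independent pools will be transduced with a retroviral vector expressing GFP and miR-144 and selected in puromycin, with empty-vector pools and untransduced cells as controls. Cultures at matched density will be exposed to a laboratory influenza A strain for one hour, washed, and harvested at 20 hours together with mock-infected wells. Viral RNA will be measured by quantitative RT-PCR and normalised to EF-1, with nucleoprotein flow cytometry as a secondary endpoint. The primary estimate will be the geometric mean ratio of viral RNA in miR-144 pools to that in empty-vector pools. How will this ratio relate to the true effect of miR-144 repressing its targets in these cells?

Let's imagine that our ratio turned out wrong while every control looked fine, and work backwards. Empty vector covers transduction, GFP and puromycin selection, but it makes no hairpin. The step it can't see is the processing and loading of an extra microRNA, which could displace endogenous ones and alter infection regardless of sequence.

How much competition would we need? Enough to relieve repression by resident microRNAs broadly, and thereby shift viral load appreciably. That is mainly a hazard of very abundant hairpins, from strong polymerase III promoters, high vector copy numbers or heavy transfection. Stable retroviral pools usually carry one or a few copies per cell and express the microRNA through normal processing. We would expect any competition to be small, though a similarly expressed seed mutant would test it if the effect proved marginal.

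We might also have been misled by the denominator, if miR-144 changed EF-1 RNA. A false twofold effect would need a twofold shift in this abundant housekeeping transcript, which we have no particular reason to expect. Mock wells let us check EF-1 per input RNA, infected wells reveal any differential host shutoff, and nucleoprotein staining is independent of it.

So we should expect the ratio to be a reasonable estimate of the effect of increased miR-144 repressing its targets, without substantial bias in either direction. It describes viral RNA at 20 hours at the expression level achieved, and doesn't identify which target is responsible.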